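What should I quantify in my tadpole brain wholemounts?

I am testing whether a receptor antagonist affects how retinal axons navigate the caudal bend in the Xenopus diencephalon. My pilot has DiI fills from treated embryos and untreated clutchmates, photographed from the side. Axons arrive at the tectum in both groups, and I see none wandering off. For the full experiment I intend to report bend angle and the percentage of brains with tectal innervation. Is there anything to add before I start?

Best answer: Yes, make your primary test for stalling a comparison of widths. When guidance fails at a bend, many axons often stop there while their neighbors carry on correctly. The successful ones give you a normal angle and an innervated tectum, so both planned scores can pass a badly affected brain. What changes is the thickness of the tract after the bend.

1. Add the antagonist at stage 33/34, ahead of the axons' arrival at the bend, and label at stage 40. Younger tracts taper just because they are still growing.
2. Use your pilot controls to fix anatomical landmarks for the bend, a rule for tract edges and an endpoint for measurements. Then blind the images.
3. Measure W1, the width at the bend, at right angles to the tract.
4. Measure W2, the greatest width between the bend and your endpoint.
5. Calculate W2/W1 in every well-filled brain, **including those with an innervated tectum**. Enter zero if axons reach the bend but none pass. Tally tracts that never reach it separately.
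6. Compare with clutchmates, which should be near 1. Allow a few dozen brains per group, over several clutches, to detect a drop of about half. Keep angle, straying and loose bundling as separate scores.

If the ratio falls, inspect both widths. Spreading at the bend can mimic a stall, just as spreading farther on can conceal one. Look for endings clustered at the bend. Scattered endings suggest slow growth, which you can test by fixing later.

The bath reaches both axons and brain. To locate the effect, electroporate a dominant-negative construct into the brain, sparing the eye. Similar narrowing implicates the surrounding tissue. Assay sema3a and slit1 there too.

The ratio is not a percentage of stalled axons, and it can miss an entire tract turning the wrong way.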